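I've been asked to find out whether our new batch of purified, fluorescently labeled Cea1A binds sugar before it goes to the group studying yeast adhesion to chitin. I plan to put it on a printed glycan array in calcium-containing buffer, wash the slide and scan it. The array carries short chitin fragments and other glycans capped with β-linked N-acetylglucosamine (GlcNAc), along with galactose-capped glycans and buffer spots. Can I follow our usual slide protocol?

A Cea1A binding signal comes mainly from β-linked GlcNAc at the non-reducing end of a sugar chain, so I should think about what my surface presents. The troublesome surface is that of New England Biolabs chitin beads. Baker's yeast displaying Cea1A don't adhere specifically to those in a short assay, yet attach efficiently once chitinase has partly digested them. If I were doing the adhesion group's experiment, I would digest the beads first.

My job, though, involves purified protein and printed glycans that already end in the right sugar. Purified Cea1A binds such arrayed glycans without any digestion. An enzyme step has nothing to fix here, and it could trim away the very residues I want to detect.

I'll block the slide, apply the protein with calcium, wash and scan. Then I'll subtract the buffer-spot background and compare the GlcNAc-capped spots with the galactose-capped ones. A clear preference for GlcNAc caps will mean that the batch contains active protein. I'm using the usual protocol unchanged.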